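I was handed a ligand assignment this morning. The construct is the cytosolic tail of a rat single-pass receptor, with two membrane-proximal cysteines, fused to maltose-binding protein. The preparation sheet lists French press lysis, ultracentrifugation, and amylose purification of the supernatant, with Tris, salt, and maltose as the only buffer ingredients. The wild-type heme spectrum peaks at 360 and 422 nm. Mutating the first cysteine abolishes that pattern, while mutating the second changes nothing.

My first reading is one thiolate plus a nitrogen donor. Could the preparation have hidden a second cysteine ligand? That would concern me with a transmembrane fragment in micelles, because detergent can strip away a ligand and leave the heme behind. In that case I would start in Triton X-100 and compare another detergent before assigning anything.

But this tail is soluble, and the sheet shows that no detergent touched it at any stage. A detergent comparison would answer nothing here, so I'll interpret the spectra normally.

The first cysteine is my likely ligand, and the second appears dispensable. I'll rescan the three proteins against elution buffer, check that heme and protein coelute by gel filtration, and book electron paramagnetic resonance time to confirm the thiolate. Histidine is a plausible partner, though absorption alone won't identify the residue, so I'll look for candidates to mutate. For now I'll record probable cysteine and nitrogen coordination, making clear that this describes the isolated tail.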